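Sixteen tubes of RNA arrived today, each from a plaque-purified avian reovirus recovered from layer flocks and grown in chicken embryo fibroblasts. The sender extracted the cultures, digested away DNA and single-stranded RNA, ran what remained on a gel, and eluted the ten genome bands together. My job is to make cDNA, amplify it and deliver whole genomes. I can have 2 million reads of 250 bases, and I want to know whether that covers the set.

My first question is what else in these tubes could take up reads. When RNA comes from culture lysate cleaned only with Capto Core 700, abundant chicken RNA comes with it. Even after reovirus-targeted single-primer amplification, field isolates then tend to give just a few percent viral reads, and host rRNA has to be depleted before reverse transcription.

These samples, however, are isolated double-stranded genome segments. Ribosomal and mitochondrial RNAs were exposed to the single-strand digestion, and the gel separated the genome from the leftover fragments. A probe treatment would have almost nothing to act on, and its cleanup would cost me material. I can use the ordinary procedure.

1. I will quantify the RNA and denature it so that primers can reach the separated strands.
2. I will make cDNA, amplify it with the single primer, and build indexed libraries.
3. I will work out the demand as 200 × 23,500 / (usable read length × fraction passing filters × viral fraction). With 250 bases, two-thirds passing and nearly everything viral, that is roughly 28,000 raw reads per isolate for 200× mean depth.
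4. I will pool the libraries in equal molar amounts. Two million divided by sixteen gives 125,000 reads each, over four times the requirement, which comfortably absorbs pipetting differences and stray background.
5. I will trim the reads, discard any that match chicken, and assemble the rest de novo.
6. I will confirm that each assembly holds ten segments adding up to about 23.5 kb, with around 30× or better on each. Bands may elute unequally, so I will read coverage segment by segment.

If one segment is thin, I can sequence more of that library. All sixteen go on this run, with no extra treatment of the RNA.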